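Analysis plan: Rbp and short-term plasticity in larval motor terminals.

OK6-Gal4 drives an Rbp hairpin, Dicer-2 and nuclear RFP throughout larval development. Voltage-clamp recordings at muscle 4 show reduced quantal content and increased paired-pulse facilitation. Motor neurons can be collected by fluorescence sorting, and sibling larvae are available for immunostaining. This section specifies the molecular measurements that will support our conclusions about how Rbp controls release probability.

Primary outcomes. We will measure unc-13, cac and Rim with the same priority as Rbp, adding stj if material permits. Chronic Rbp knockdown can lower all three, with unc-13 mRNA roughly halved and synaptic Unc-13A approaching direct-knockdown levels. Any of these losses could alter release, so verifying Rbp and predicted off-targets would leave the cause unresolved.

Supporting outcomes. RFP and Dicer-2 transcripts will be assayed separately, since one can differ without the other. If we extend the work to firing or locomotion, we will add Shaker, Shab, Hk, qvr and SKIP, with eag as a check for general decline.

Comparisons. Control neurons will carry a non-targeting hairpin at the same insertion site, with identical driver and transgenes. An unc-13 knockdown will receive the full panel to show how severe direct depletion is and whether Rbp falls in return.

Quantification. Each gene's ratio will be Q = E^(control Ct − knockdown Ct), where E is its amplification factor per cycle. After confirming reference stability, we will report Q divided by the square root of Q(αTub84B) × Q(EF1α). Variance among independent sorts will determine the sample size needed to resolve decreases of 30–50%. No fixed knockdown threshold will apply, because moderate mRNA loss can accompany severe release defects.

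Decisions. We will declare a partner preserved only if its 95% confidence interval excludes a meaningful loss, defined here as 30%. Wide intervals will be labeled inconclusive. Decreases will be checked by summing partner immunofluorescence within individual Brp-positive active zones.

Interpretation. Any partner loss will be reported as a combined perturbation. We will then use a non-overlapping Rbp hairpin to assess off-target silencing, and restore the partner to assess its effect on release. Existing support rests on single hairpins without rescue, so we will presume neither a mechanism nor a share of the phenotype.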